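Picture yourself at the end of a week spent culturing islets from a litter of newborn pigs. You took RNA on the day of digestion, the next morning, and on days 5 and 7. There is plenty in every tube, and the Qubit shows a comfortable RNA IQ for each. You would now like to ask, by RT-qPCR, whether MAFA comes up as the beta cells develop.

You could get a rising curve even if MAFA never changed. Those first two harvests are rich in RNase, and their RNA integrity number, or RIN, tends to sit around 2 or 3. Consider them degraded until tested. IQ can miss damage that cripples amplification, so run electrophoresis first. You want matching RINs across days, ideally at least 7, and you set aside anything under 5. We have only modest evidence about this blind spot. Before letting IQ stand alone, show that it tracks RIN and reference-gene Ct in your own tissue, ruined samples included.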